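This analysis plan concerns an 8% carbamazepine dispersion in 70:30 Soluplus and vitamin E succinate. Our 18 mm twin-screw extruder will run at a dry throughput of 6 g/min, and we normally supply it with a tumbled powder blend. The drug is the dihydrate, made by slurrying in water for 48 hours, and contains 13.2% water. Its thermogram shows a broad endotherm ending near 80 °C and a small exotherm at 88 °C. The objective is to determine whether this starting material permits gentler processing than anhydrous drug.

Feed the dihydrate separately into polymer that has already been melted and cooled, immediately ahead of a 90° kneading block. The exotherm suggests that water loss leaves disordered drug, which then recrystallizes. A tumbled blend can pass through both events while the polymer is still stiff, erasing the advantage we intend to measure.

The excipients will enter the throat at 5.52 g/min and melt through two kneading blocks at 140 °C. The drug port, remaining barrel and die will be set to 60 °C. We will check torque and probe the melt, allowing for it to run 5–10 °C hotter.

Fully hydrated drug will enter at 6 × 0.08 / (1 − 0.132) = 0.55 g/min. Screws will start at 200 rpm, with long-pitch conveying after the last kneader and about one minute from port to die.

The comparator will be anhydrous drug at 0.48 g/min under otherwise identical conditions. Polarized light microscopy will decide the comparison, and remaining crystals will prompt stronger mixing or lower loading first. Moisture, dissolution and shelf stability are unestablished and need their own tests.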